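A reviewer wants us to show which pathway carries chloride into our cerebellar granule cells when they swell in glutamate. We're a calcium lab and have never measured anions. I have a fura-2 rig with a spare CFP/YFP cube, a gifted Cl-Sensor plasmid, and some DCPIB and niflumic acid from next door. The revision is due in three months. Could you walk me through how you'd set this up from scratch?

I'd use your rig to measure chloride and swelling together, with chloride substitution as the main test. Cl-Sensor is usually excited alternately near 430 and 500 nm with emission around 535 nm, so check your light source and cube. CFP excitation with separate CFP and YFP emission also works. Either way, CFP/YFP rises with chloride.

Spend the first month on expression and calibration. Nucleofect at plating or use calcium phosphate around day 5, then image at your paper's culture age, every 5 to 10 seconds in dim light. Calibrate with 0 to 150 mM chloride in high potassium, using 5 µM nigericin and 10 µM tributyltin (very toxic). Glutamate acidifies neurons, which dims YFP just as chloride does, so run BCECF on sister coverslips and correct for pH. If that correction dominates, switch to MQAE, which is largely pH insensitive and suits your UV excitation with a 460 nm emission filter.

In month two, apply your original glutamate protocol and measure soma area. Replace chloride with gluconate, topping up calcium, to establish that swelling needs it. Then test 10 to 20 µM DCPIB for volume-regulated channels, 100 µM niflumic acid for calcium-activated channels, 100 µM picrotoxin for GABA-A receptors and 10 µM bumetanide for NKCC1. Include DIDS or GlyH-101 for SLC26A11, which is implicated in neuronal swelling. Use one challenge per coverslip, interleaved vehicle controls and at least three preparations.

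Apply each blocker alone until the ratio settles, report any shift, and measure the glutamate response from the new baseline. A blocker may itself raise chloride by depolarizing the cell and driving influx through other routes. If the baseline rises, repeat in about 8 mM external chloride, where influx should vanish but a pH or optical artefact should persist.

Several of these drugs are unselective, so use fura-2, and ideally a colleague's current clamp, to check that any hit leaves the glutamate response intact. Keep month three for knocking down the best candidate, ordering LRRC8A and SLC26A11 reagents early. If several drugs each block partly, report multiple routes.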